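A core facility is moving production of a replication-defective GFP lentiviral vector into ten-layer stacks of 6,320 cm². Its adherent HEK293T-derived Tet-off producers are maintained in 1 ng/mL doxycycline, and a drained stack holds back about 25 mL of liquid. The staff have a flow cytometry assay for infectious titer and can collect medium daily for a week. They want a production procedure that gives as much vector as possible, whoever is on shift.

**Question 1. What must be done to remove the doxycycline?**

Drain and refill with doxycycline-free medium, without any rinse. The remaining concentration equals starting concentration × retained volume / (retained volume + fresh volume). A 1,225 mL refill leaves 1 × 25 / 1,250 = 0.02 ng/mL, ignoring drug inside cells, and the next exchange lowers it again. That suffices for induction. Washing seems more thorough, but tends to make the week's yield lower and more variable, probably because each operator loosens the weakly attached cells to a different degree.

**Question 2. What steps should the staff follow?**

1. Seed about 20,000 cells/cm² and grow them with doxycycline for 96 hours. Poly-L-lysine coating is unnecessary.
2. Drain gently, and rinse with neither buffer nor medium.
3. Straight away, slowly add warm, doxycycline-free complete medium at 0.16–0.24 mL/cm², roughly 1,000–1,500 mL.
4. Level the liquid across the layers and incubate.
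5. Discard the medium at 24 hours and refeed.
6. Collect and refeed at 48 hours, then daily until detachment is substantial.

**Question 3. How should they judge the outcome?**

They should measure infectious titer and detached cells in every collection from replicate stacks, then calculate cumulative yield per area as the sum of (titer × harvest volume) / growth area. Early titer misleads, since washed cultures can peak strongly and then fall steeply, even with little cell loss. The cumulative figure should also decide fill volume, because extra medium may only dilute the vector. Confirm it at full scale, expecting roughly a quarter less per area than in single layers.

The evidence is limited to one producer pool, and the size of the benefit is uncertain. Compare washed and unwashed vessels if the line differs, doxycycline is much higher, only early harvests matter, or induction lags despite an intact layer.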